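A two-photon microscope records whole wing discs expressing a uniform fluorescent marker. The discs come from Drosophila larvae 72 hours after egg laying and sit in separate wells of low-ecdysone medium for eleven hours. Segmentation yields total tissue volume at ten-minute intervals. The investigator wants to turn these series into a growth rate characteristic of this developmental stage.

Growing tissue obeys dV/dt = gV, so the mean rate over an interval is ln(V₂/V₁)/(t₂ − t₁).

Now write g(t) = r(t)s(t), where r is the rate under full support and s represents how well the culture sustains it. Volumes reveal only the product. A falling s therefore mimics an intrinsic slowdown on any microscope, and using just the first and last volumes underestimates r.

Separating the factors requires changing the medium while holding age fixed. Extracellular adenosine can inhibit proliferation, and explants lose the larva's circulating deaminases. Therefore, before trying insulin, add adenosine deaminase at 8.3 ng/ml from dissection, and give sibling wells vehicle. Omit methoprene, which reportedly does not help.

Average three consecutive frames per hourly volume, then compare late rates and mitoses, including unscanned discs to check for photodamage. Siblings should share r, so longer growth with the enzyme implicates s. Otherwise, examine oxygen, compression and insulin signalling. Evidence for the enzyme is qualitative, so do not assume that it makes s equal one.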